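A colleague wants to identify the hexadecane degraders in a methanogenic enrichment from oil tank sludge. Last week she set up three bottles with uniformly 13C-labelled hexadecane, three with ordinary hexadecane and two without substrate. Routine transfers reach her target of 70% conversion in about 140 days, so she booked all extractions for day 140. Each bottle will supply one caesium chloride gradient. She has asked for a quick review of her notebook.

Harvesting everything on the usual day assumes that both substrates are consumed on the same schedule. Although ordinary carbon isotope effects are only a few percent, methanogenic cultures can run one to two months late on fully labelled hexadecane. Day 140 could give her little heavy DNA and controls at a different growth stage.

She should follow methane and harvest each treatment when it reaches 70%, allowing up to 280 days for the labelled one. Conversion is moles of methane above the substrate-free bottles, divided by 12.25 times the moles of hexadecane supplied.

If monitoring is impossible, she should take single unlabelled bottles near days 126, 140 and 161, and labelled ones near days 147, 196 and 238. She should then measure methane before extraction, pair bottles by conversion, and seek taxa enriched in heavy fractions relative to the paired control.

The delay is unexplained and the evidence is limited, so these dates are planning judgements. Her own labelled methane curve should replace them once she has one.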